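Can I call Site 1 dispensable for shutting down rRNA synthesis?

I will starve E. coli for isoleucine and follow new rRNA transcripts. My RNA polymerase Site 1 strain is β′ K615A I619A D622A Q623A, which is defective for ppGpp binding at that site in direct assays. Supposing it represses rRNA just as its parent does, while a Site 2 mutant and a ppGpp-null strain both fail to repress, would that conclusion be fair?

That pattern arises because the starvation response runs through Site 2. A mild phenotype can mislead when the mutant's loss of binding is unconfirmed, and the older Site 1 allele does understate the site's role in surviving DNA damage. Your four-residue mutant, however, has a verified binding defect and is the right tool for disabling Site 1. Your two controls would also show that the assay detects failed repression. With that outcome, go ahead and report Site 1 as dispensable for rRNA repression during amino acid starvation.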